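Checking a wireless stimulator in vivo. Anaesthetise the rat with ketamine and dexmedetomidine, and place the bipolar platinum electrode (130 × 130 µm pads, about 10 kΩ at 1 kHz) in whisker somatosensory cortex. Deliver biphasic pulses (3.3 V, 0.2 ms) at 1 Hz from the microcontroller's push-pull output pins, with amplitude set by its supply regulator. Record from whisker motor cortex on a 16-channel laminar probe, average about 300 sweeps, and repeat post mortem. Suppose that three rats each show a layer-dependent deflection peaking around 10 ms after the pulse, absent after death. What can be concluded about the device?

The main alternative to consider is stimulus artefact, since amplifier recovery and electrode polarisation can outlast a pulse. However, these usually decay from the pulse onwards and should persist after death. Tissue impedance does change post mortem, but that would be expected to rescale an artefact, and would hardly erase a delayed, layer-dependent peak in all three rats. A latency near 10 ms also fits the strong projection from whisker somatosensory to motor cortex.

Your pins set voltage, so the delivered current depends on the electrode. Taking 3.3 V across 10 kΩ gives roughly 0.3 mA and 66 nC per phase, comfortably within a pin's capability and ample to excite cortex. That is roughly 400 µC/cm², above conservative limits for platinum, although the 1 kHz impedance gives only an approximate guide to pulse current. This matters for prolonged use, but does not explain away a time-locked response in a short test at 1 Hz.

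You can conclude that the device delivers pulses that activate living cortex and evoke a real response in whisker motor cortex at these settings under anaesthesia. The experiment does not establish the exact delivered current or long-term safety, which need separate measurements.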